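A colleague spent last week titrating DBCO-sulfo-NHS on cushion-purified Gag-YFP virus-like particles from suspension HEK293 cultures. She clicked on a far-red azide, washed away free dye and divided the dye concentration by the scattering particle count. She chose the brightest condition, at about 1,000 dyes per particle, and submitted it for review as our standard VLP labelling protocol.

She may have optimised vesicle labelling. Co-purified extracellular vesicles can dominate this reaction while most VLPs from the same culture stay undetectably labelled. Before approval, she should obtain the vesicle share, f = 1 − YFP-positive/total particles. She should then label vesicles from a parallel mock transfection, keeping their concentration and treatment the same. If they reach roughly 1,000/f dyes each after no-DBCO subtraction, vesicles alone could explain her signal. The protocol should be judged by the proportion of YFP spots that also show dye in two-colour images.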